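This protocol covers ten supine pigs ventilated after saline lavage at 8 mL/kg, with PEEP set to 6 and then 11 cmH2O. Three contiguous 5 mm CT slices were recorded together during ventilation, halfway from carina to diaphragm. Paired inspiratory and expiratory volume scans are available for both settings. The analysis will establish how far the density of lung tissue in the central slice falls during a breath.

We will treat the raw fall as a probable underestimate. Porcine lung here becomes about 3 HU denser per millimetre towards the hila, so its caudal shift on inspiration feeds denser tissue into the image and offsets part of the fall.

For each pig and PEEP, we will:

1. Mask large vessels and bronchi identically across the dynamic slices.
2. Fit inspiratory mean density against position to obtain the slope g, positive when denser cranially.
3. Obtain mean caudal displacement d by deformable registration of expiratory to inspiratory volumes, inspecting alignment and checking ventral-to-dorsal thirds separately.
4. Compute tissue change = observed change − g × d, using inspiration minus expiration. A hypothetical −65 HU, with g = 3 HU/mm and d = 5 mm, gives −80 HU.

Not every laboratory finds this gradient, so its sign must be confirmed in these animals. The formula is not directly validated either, and will be checked against tracked-tissue and fixed-plane changes in the volumes. Any uncorrected fall will be described as fixed-plane and probably conservative.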